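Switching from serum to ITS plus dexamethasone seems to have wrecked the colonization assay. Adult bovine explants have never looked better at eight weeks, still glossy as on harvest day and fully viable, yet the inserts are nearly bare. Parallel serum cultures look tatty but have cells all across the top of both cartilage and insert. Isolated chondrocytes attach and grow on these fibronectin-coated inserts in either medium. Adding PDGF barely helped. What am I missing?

You have probably preserved the cartilage so well that its cells cannot get out. Adult chondrocytes are trapped in dense matrix, and in long cultures they appear to escape mainly where the articular surface erodes. Serum encourages the matrix breakdown and proliferation that produce outgrowth, while dexamethasone suppresses the proteases involved. Your isolated cells bypass that step, and PDGF cannot attract cells that remain trapped.

The link with erosion may not hold everywhere, so first check vertical sections from both existing groups. Grade the surface from 0 (smooth) to 3 (completely lost) and count insert cells in the same section, scoring surface and interior cells separately. If counts rise with erosion, the old assay may have measured deterioration and overgrowth more than recruitment.

I would then compare these against both current media for three to four weeks, using explants from the same animals:

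1. Omit dexamethasone from the ITS medium. Restored outgrowth implicates the steroid.
2. Add dexamethasone to serum medium. If outgrowth persists here but fails in ITS alone, missing serum factors matter more.
3. Digest the defect wall briefly, starting around 0.1% collagenase for 10 to 30 minutes, then wash thoroughly and culture in ITS with PDGF. Colonization would support a matrix barrier.
4. Give 10% serum for two weeks, then return to defined medium. This is a practical compromise, but any extra cells may come at the cost of surface erosion.

If release remains poor, seeding isolated cells at the interface still lets you compare inserts, though it no longer tests recruitment from tissue.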